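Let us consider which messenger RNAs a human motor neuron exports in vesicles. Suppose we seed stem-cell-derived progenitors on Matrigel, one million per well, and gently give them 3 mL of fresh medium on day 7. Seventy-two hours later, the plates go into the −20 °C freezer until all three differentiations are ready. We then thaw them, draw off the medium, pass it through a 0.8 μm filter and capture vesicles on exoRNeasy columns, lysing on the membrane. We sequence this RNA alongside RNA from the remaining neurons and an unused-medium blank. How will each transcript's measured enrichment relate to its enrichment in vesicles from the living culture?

Let's write enrichment as a transcript's share of vesicle RNA divided by its share of neuronal RNA, and then follow both samples. For 72 hours, living cells release a tiny amount of mRNA into the medium. We then freeze that medium while it is still on the cells, without cryoprotectant. Slow freezing and thawing rupture the neurons, spilling cytoplasm, neurite fragments and pieces of organelles into the liquid we are about to collect.

Does our purification remove them? Ribosome-studded endoplasmic reticulum fragments, mitochondrial fragments and resealed plasma membrane can all pass a 0.8 μm filter. The column captures membranous particles without distinguishing how they formed. For scale, exported mRNA is probably well under one percent of the cellular pool, as a rough estimate. Capturing even a percent of the cellular mRNA could therefore swamp it, and we have damaged most of the culture.

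We might hope that dividing by neuronal RNA cancels this. But if the debris simply mirrored the cells, it would pull every ratio towards one and erase true enrichment. In practice it will be selective, and our denominator changes too: the remaining neurons have lost cytoplasm, retain nuclei preferentially and are exposed to released RNases. Transcripts that move into captured debris gain in the numerator while being lost from the denominator. The unused-medium blank contains no cells, so it corrects none of this, and all three differentiations can reproduce the same artefact.

Measured enrichment will therefore bear little dependable relation to enrichment in the living culture. True export preferences will be largely flattened, with mitochondrial and ER-associated transcripts liable to look enriched and nuclear-retained ones depleted. We should collect medium from living cultures, spin out cells and debris, and filter it before freezing at −80 °C, lysing the neurons separately at harvest. Plates already frozen would need repeating.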